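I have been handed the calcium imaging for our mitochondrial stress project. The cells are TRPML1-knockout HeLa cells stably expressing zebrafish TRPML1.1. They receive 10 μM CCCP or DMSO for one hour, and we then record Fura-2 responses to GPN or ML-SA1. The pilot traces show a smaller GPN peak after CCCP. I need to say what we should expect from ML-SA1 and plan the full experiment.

I should predict a smaller ML-SA1 peak and run the ordinary comparison with vehicle. Release scales roughly with channel number times open probability times Ca²⁺ driving force, so a smaller store gives less release if the channels are unchanged.

That reasoning can fail with mammalian TRPML1. Oxidants from stressed mitochondria keep its open probability high, which can partly drain the store and still enlarge the agonist peak, even with overexpression. But these cells carry zebrafish TRPML1.1, which responds to agonists and not to oxidants, and the knockout leaves no human TRPML1 to sensitize. I can go ahead as usual.

1. I will titrate ML-SA1 on vehicle cells and choose a submaximal dose, so that a change in either direction is visible.
2. I will treat sister coverslips with CCCP or DMSO for one hour, keeping dye loading and timing matched.
3. I will record in Ca²⁺-free solution with 1 mM EGTA to exclude influx. Each coverslip gets only one probe, since the first would deplete the store for the second.
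4. I will subtract the baseline from each peak and divide treated by vehicle for each probe, repeating this on independent days.
5. I will read the ratios together. If both are below one, I will report that they are consistent with depletion. If the GPN drop does not hold up and only ML-SA1 falls, I will look for inhibited or fewer channels.

GPN is only a rough gauge of content and can also mobilize ER Ca²⁺, so I will describe depletion as inferred. I will not attribute it to protonophore action without checking lysosomal pH and acute CCCP addition. The two peaks need not fall by the same fraction, because their heights also depend on clearance. My prediction is a decrease, and the recordings will supply its size.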